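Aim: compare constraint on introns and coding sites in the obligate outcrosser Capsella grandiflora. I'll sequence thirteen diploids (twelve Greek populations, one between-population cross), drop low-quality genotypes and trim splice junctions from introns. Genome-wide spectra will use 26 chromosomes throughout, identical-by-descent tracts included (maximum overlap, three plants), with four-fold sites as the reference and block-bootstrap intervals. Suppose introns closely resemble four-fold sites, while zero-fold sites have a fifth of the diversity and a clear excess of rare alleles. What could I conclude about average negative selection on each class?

I'll follow a variant from plant to spectrum. It first has to be sampled, and within an identical-by-descent tract one chromosome is counted twice, so some singletons become doubletons and other variants are missed. At worst, three affected plants leave about 23 independent chromosomes out of 26. That makes three of 325 pairwise comparisons identical, lowering diversity by roughly 1% there. The singleton shift is somewhat larger, but it affects all the interleaved site classes and cannot create a fivefold gap or a zero-fold excess of rare alleles.

Next, the variant must survive mapping and filtering. Indel-rich introns will lose more sites, which could leave a more conserved subset. That would tend to exaggerate their constraint, so it is an unlikely explanation for finding none. Trimming also leaves behind the splice junctions, so my conclusion covers only intron interiors.

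Finally, I compare against four-fold sites, which may themselves experience weak selection on codon usage. That would make me understate constraint somewhat, but hiding strong intronic selection would require similarly strong selection on synonymous sites generally, which is implausible.

I would conclude that zero-fold sites are under substantial negative selection. Roughly 80% of their expected diversity is missing, consistent with most amino acid mutations being kept rare or removed, and the rare-allele excess indicates that some segregating ones are weakly deleterious. The retained intron sites are, on average, close to neutral relative to four-fold sites, although a small constrained minority could be hidden in that average.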